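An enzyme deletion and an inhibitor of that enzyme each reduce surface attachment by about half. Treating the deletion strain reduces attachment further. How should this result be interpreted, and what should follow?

The inhibitor is probably acting on something besides that enzyme. If the deletion is a true null, the intended target is absent, so any further reduction must come by another route. The compound may still inhibit the enzyme in the parent, but the matching 50% effects do not establish that.

The size of the extra drop is informative. With the untreated parent at 100, a fall from 50 to about 25 in the mutant is the same proportional effect, suggesting that the compound works largely independently of the enzyme. A fall to about 40 would fit a mixture of intended and other effects. The likeliest explanations are mild growth inhibition, inhibition of a related enzyme, or a physical effect on the cells or surface.

I would next run parent, deletion and complemented strains through about eight twofold dilutions around your working concentration, with matched solvent and three independent cultures. Normalise each strain to its own vehicle control, and measure growth and viable counts alongside attachment. Include a short attachment assay of 30 to 60 minutes with density-matched cells, which largely removes growth from the comparison. Check that the treated mutant stays above the assay background, and confirm that the deletion removes the catalytic region.

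If low doses affect only the parent and complemented strain, you have a selective window and should work within it. If the normalised curves overlap, the enzyme is probably not the relevant target. Should attachment simply track viability, toxicity is the explanation. Otherwise, pretreat and rinse the empty surface to test for a coating effect, and look for a paralogue by protein similarity, since annotations can miss one. Even a copy that makes little of the total product may control attachment. That does not hold everywhere, so check by deleting it and measuring product and attachment separately. Loss of the response in a double deletion would implicate that second enzyme, provided attachment is still high enough to show a further drop.

A structurally unrelated inhibitor and an inactive analogue are useful fallbacks, ideally with a measurement of the enzyme's product. For now, provided complementation restores attachment, you can report that the enzyme contributes to attachment and that the compound has activity independent of it.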